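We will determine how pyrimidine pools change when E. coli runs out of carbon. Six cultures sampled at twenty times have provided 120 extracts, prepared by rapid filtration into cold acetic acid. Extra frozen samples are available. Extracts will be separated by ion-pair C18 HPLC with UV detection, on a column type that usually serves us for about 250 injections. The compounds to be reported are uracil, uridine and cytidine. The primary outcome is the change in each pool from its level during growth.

Run the whole series on the existing C18 method, with ordinary solvent cleaning and quality controls.

A long sequence of bacterial extracts needs more than this when the target is ppGpp. That peak can split after a few dozen injections, probably because retained divalent metals bind its phosphate groups, and it calls for regular EDTA washing and sometimes a second separation by anion exchange. Uracil, uridine and cytidine carry no phosphate, so that mechanism does not apply and neither measure is needed.

The analysis will proceed as follows.

1. Equilibrate the column until repeated injections of a mixed standard give steady retention times.
2. Prepare a calibration curve for each compound across the expected range, and establish its lower limit of quantification.
3. Confirm peak assignments by adding each standard to a pooled extract, and check that neighbouring peaks are resolved.
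4. Add known amounts to spare frozen samples before extraction. For each compound, subtract the unspiked area from the spiked area and divide by the area of the same amount of pure standard. This gives its recovery.
5. Inject the extracts in random order from a cooled autosampler, with a blank and a mixed standard after every ten. Set acceptance limits for area, retention and resolution beforehand. If a standard fails, correct the fault and repeat the affected block.
6. After each batch, rinse out the buffer with dilute acetonitrile and perform the normal organic wash. Re-equilibrate with ion-pair eluent before resuming.
7. Convert areas to amounts, divide by the matching recovery, and normalize to the biomass harvested.
8. Express each time point relative to the same culture's growing sample. Report means and confidence intervals with the culture as the unit of replication, and flag values below the quantification limit.

The column will be retired on the usual grounds of rising pressure or declining resolution.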